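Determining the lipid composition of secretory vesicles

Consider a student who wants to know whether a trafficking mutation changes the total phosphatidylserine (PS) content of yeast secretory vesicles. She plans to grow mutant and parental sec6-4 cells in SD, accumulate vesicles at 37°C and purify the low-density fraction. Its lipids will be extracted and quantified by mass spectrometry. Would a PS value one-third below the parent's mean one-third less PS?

Add internal standards for each lipid class before extraction, then express PS as a fraction of total phospholipid across independent preparations. Growth in SD complicates a different measurement, Lact-C2 fluorescence on isolated vesicles, where PS-free samples can reach two-thirds of the parent's reading and a cho1Δ baseline is needed. Mass spectrometry detects the lipid itself, so probe background has no way into this result. The student should keep her medium, compare the strains directly and read a reproducible one-third decrease as one-third less PS per phospholipid.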